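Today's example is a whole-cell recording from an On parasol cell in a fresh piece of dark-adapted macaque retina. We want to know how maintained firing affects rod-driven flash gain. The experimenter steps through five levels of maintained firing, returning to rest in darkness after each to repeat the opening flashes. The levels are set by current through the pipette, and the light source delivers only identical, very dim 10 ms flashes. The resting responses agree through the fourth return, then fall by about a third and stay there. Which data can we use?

Compare each resting dark block with the first one, and take that lasting drop seriously. The ordinary stability check is the right one for this recording.

When would I tell you otherwise? Suppose we had raised the firing with steady light. In darkness, the circuit suppresses weak responses, and after a background that suppression appears weaker, even when hardly any pigment has bleached. Later dark responses can then flatter a deteriorating cell. We would have to collect our dark data first and monitor a dim background, around 0.05 isomerizations per rod per second. But look at how these levels were set. The current came through the pipette, and the tissue was fresh. No background ever changed its light history.

So let's do the usual analysis. First, confirm that the cell began in a sensitive state. For a peripheral On parasol cell, you want roughly four or five spikes from a flash of 0.001 to 0.002 isomerizations per rod.

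Second, count spikes in a fixed window after every flash, and subtract the count expected from that trial's preflash rate. That matters here because we changed the baseline deliberately. Divide by flash strength to get gain.

Third, calculate the mean and standard error for each resting block. You are looking for a sustained departure larger than trial-to-trial variation can explain.

Fourth, keep the conditions that have stable checks on both sides. Assuming our final drop exceeds that uncertainty, the first four levels stay. The fifth goes, because we cannot tell when during that stretch the cell changed.

Finally, divide the retained gains by the initial resting gain and plot them against maintained firing rate. State the flash strength, because gain in darkness depends on it. For the next cell, shuffle the order of the currents so that the same level does not always come last.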